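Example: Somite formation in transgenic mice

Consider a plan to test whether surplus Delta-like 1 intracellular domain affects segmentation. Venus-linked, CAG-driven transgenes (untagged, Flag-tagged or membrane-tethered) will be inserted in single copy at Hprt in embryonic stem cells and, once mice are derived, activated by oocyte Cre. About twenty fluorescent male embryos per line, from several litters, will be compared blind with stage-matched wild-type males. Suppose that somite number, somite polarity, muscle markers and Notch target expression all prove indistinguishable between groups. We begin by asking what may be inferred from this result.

If your conclusion proved wrong despite bright embryos and clean comparisons, the likeliest hidden step would lie between expressing the transgene and accumulating the fragment. Venus shows that the cassette is active, but it need not measure the amount of intact intracellular domain. A short-lived fragment made from one copy might conceivably add little to what the embryo already has.

For that to explain the result, though, all three constructs would have to yield little compared with the natural fragment. CAG is a strong promoter, and Hprt is a permissive site. The endogenous free domain comes only from the fraction of Delta-like 1 that is cleaved, whereas your soluble constructs produce it directly and continuously. Rapid turnover would also affect the endogenous fragment, so instability alone would not erase the difference in supply. The engineered forms would have to be much less stable, despite their different designs. That is possible but unlikely, and an immunoblot of posterior embryo tissue would let you put a figure on the excess.

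Patchy expression could also hide an effect, since normal neighbours might sustain segmentation. Here, however, oocyte Cre activates the allele before the tissues form, and hemizygous males avoid the mosaicism of X inactivation. Little room remains for a substantial nonexpressing population in the presomitic mesoderm.

You can reasonably infer that surplus Delta-like 1 intracellular domain, soluble or membrane-tethered, has no appreciable effect on segmentation, somite polarity, early muscle markers or the Notch targets measured, at the levels and stages tested. Agreement across three lines makes this an informative negative result, and argues against the fragment being a dose-sensitive regulator of these processes. It does not establish that the endogenous domain is dispensable, which is a separate, loss-of-function question.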